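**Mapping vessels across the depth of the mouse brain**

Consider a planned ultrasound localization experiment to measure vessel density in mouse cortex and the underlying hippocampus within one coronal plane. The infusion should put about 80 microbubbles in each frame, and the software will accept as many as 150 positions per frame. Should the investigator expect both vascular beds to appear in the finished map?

Reconstruct a pilot recording with and without the detection cap, changing nothing else, before counting on both beds. A margin above the expected bubble count is no guarantee. In the rabbit eye, PALA capped at 200 loses the entire retinal layer despite such a margin. Whether a mouse brain pipeline loses a bed in this way has to be checked on its own data.

Record the detections per frame, and judge any missing bed against an avascular area. Coherent vessels that rise above background only in the uncapped version were hidden by the cap. That version serves for diagnosis, as false localizations may make it unfit for density estimates. Measurement then calls for a complete pipeline that shows the bed with low background, adopted intact before any part is adjusted.

A bed absent from both versions calls for a review of filtering, imaging plane, sensitivity and true perfusion. If the uncapped count never reaches 150, or the densities are unchanged, keep the setting and proceed.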